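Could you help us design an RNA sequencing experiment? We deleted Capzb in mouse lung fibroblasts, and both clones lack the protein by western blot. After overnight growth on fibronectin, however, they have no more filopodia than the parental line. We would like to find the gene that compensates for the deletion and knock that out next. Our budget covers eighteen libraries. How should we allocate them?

Hold the libraries until you know there is compensation to explain. Fibronectin can conceal this phenotype: the knockouts develop heavy stress fibers and extra focal adhesions there, even when they can make plenty of filopodia elsewhere. You could end up chasing expression changes unrelated to your question.

1. Replate both clones and the parental line at low density on untreated glass and poly-L-lysine, with fibronectin alongside. This is the decisive step. For poly-L-lysine, start with 0.01% for 30 minutes and rinse with water.
2. Match serum throughout, and fix as soon as all lines attach and parental spreading levels off. Matrix deposited overnight can make glass adhesive.
3. Fix gently, label actin and vinculin, and measure filopodia number and length in unsaturated confocal projections.
4. Compare the knockout minus parental differences among substrates. Film live cells to verify that the projections extend instead of being left by a retreating edge.

If an excess appears under weak adhesion, your reason for seeking a compensating gene largely disappears. If none appears despite demonstrably weak adhesion, compensation becomes a more reasonable hypothesis to spend the libraries on.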